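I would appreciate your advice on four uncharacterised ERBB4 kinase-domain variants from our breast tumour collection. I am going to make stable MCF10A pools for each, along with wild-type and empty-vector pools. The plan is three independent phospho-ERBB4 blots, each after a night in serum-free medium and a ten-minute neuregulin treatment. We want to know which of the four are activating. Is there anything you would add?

The standard reading would be that a stronger band means activating and an equal band means not activating. Keep the first half, provided the increase repeats at comparable expression. The second half fails in MCF10A cells, where even the activating kinase-domain variant L798R matches wild type under your protocol. Three replicates will not fix that, so call any match "undetermined" and plan a second round.

Take early, matched passages of those pools and wild type, and add S303F as a positive control. Grow them for eight days with 10% serum and no EGF, giving half the dishes 50 ng/mL neuregulin-1β. Run a growth assay in the same media. Then probe for phospho-ERBB4, total ERBB4 and actin, and compare with wild type within each condition.

If the phospho/total ratio is higher, report support for greater activation per receptor. If both bands rise together, report increased abundance. If nothing differs, report "not detected in this model" when S303F has worked, and rerun the round when it has not.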